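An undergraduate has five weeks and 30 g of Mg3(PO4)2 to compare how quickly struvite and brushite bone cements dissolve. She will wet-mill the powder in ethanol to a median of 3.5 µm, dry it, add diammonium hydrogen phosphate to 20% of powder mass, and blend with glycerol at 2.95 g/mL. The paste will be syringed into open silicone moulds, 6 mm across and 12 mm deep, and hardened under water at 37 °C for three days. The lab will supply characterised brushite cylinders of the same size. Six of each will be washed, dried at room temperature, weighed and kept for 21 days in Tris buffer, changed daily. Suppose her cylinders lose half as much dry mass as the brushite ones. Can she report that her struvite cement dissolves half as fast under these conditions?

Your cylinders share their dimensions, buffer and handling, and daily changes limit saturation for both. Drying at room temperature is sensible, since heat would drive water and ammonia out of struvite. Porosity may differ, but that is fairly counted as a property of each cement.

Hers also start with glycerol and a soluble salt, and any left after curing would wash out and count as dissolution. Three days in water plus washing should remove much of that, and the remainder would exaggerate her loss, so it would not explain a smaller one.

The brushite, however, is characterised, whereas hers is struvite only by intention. Nothing she plans to measure would change that label if it were wrong. The balance records whatever leaves the cylinder, whether it is struvite, starting powder or another phosphate. Her claim needs evidence of what forms, particularly in a paste that can set only as bath water replaces glycerol.

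This justifies identifying the phases, but it does not predict them, and her particle size gives no obvious warning. Its effect had to be found by trial. With this particular recipe, milling to around 3.5 µm nearly eliminates struvite, leaving roughly half the solid unreacted and most of the rest as dittmarite, a lower hydrate of the same ammonium salt. Poorer water access is the likely but unproven explanation.

So no, she would probably be attaching the name to the wrong material. Have her keep the powder near 13 µm, where struvite is the main reaction product, with the same salt content and glycerol ratio. She should get quantitative X-ray diffraction on a spare after the three-day cure, while there is still time to recast. She can then report how much mass her cylinders lost compared with brushite over 21 days, naming the cement by the phases found and stating how much unreacted powder it contains.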